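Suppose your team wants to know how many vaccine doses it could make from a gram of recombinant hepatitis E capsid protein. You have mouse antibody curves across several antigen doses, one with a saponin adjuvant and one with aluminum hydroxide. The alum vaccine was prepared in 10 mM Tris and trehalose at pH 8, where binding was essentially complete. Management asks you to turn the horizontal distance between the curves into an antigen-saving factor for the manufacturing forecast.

That factor is the antigen dose needed with alum divided by the dose needed with saponin for the same response. Anything that weakens alum inflates it.

Now look at the buffer. Multiply each ion's concentration by its charge squared, add them up, and halve the sum. You get an ionic strength near 5 millimolar, about a thirtieth of physiological. Under those conditions, fully adsorbed antigen can still immunize badly. The required dose might be off by an order of magnitude, although the evidence is too thin to supply a correction factor. You have to measure it.

So remake the alum vaccine with a final 140 millimolar sodium chloride. Verify binding and epitope integrity, and prepare every batch on the same timetable. Run it beside the original, the saponin and unadjuvanted protein, at three antigen doses covering two logs, with equal aluminum in the alum groups. Bleed after each immunization. Take the alum formulation with the better response as your reference, even if it binds somewhat less. Only then calculate your ratio, remembering that it describes mice.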